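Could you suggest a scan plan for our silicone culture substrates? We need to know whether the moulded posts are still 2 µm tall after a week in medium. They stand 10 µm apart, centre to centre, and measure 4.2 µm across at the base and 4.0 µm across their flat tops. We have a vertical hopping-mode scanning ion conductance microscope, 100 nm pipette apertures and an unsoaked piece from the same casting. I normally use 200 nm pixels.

Your normal vertical scan is suitable. Steep structures can drop out of an ion conductance image when their walls nearly parallel the pipette and their tops are no wider than the aperture and well below the pixel spacing. The current then stays above the setpoint until the pipette approaches the floor. Your tops, however, are 4 µm across, which is forty apertures or twenty pixels. Each will stop the pipette many times, so there is no reason to tilt it.

1. Check the height scale and noise on a calibration grid, using the solution in which you will image.
2. Secure the silicone flat in the dish, cover it with solution and make sure no bubbles remain between the posts. Wait for a steady current, then use your usual setpoint, comfortably clear of the noise.
3. Set the hop higher than the posts. About 3 µm is a sensible start, and you should increase it if they have grown taller.
4. Scan at 200 nm per pixel over fields containing several whole posts and plenty of floor. A 30 µm square will do.
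5. Level each image by fitting a plane to the floor alone, since including the posts can bias the fit.
6. For each post, subtract the median height of the nearby floor from the median height of the central top. Leave out pixels close to the rim.
7. Repeat at several places on both pieces, imaging the unsoaked one promptly after immersion. Compare the difference in mean height with the variation between fields and your calibration uncertainty.

The pipette's finite width will broaden the outlines, and the sidewalls will be poorly represented, so allow for that if you later want diameters. Neither affects the distance between a broad plateau and an open floor. You can report that distance as the post height.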